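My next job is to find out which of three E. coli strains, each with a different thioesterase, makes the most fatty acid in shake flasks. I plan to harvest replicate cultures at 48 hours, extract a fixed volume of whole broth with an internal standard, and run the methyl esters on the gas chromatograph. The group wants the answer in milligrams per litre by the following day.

Does anything here need more time? Viability comparisons can, because colonies of some such strains are described as still emerging around day five on plates left at room temperature after the first night. A yield per viable cell would therefore have to wait for stable counts.

My denominator, though, is litres of broth, and no colony count enters the calculation. I will convert peak areas to fatty acid mass using the internal standard and calibration curves, divide by the volume extracted, and send the comparison the next day as requested.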